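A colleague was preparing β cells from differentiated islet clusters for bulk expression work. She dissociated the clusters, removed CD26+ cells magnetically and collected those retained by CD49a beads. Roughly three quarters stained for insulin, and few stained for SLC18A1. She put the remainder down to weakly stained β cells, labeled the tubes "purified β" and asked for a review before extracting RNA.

Stain another aliquot for insulin together with somatostatin. Although δ cells are expected to wash through the CD49a column, they can be retained with the β cells. They would be negative for both of her markers, so the cells she dismissed could include a sizable δ population whose transcripts would be credited to β cells. This carryover is not seen consistently across laboratories, and only a count will settle it for her preparation.

She should plate thinly, so that touching cells do not appear to contain both hormones, and counterstain with DAPI. She should then score several hundred cells as insulin-only, somatostatin-only, both or neither, and divide each tally by the total nuclei. The first fraction estimates β purity, the second measures δ carryover, and the third represents polyhormonal cells.

Running INS, GCG and SST qPCR on all three sort fractions would add support if SST peaks in the CD49a+ fraction. Should δ cells prove common, her tubes need to read "β-enriched with δ cells."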